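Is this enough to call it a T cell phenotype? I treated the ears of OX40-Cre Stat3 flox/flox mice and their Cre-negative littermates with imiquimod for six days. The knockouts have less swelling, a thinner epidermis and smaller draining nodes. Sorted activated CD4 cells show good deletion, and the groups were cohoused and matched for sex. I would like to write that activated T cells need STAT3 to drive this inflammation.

Not yet. OX40-Cre also recombines extensively in healthy epidermis and hair follicles, so treat your mice as combined T cell and keratinocyte knockouts. Littermates cannot separate those effects. Measure Stat3 deletion in sorted keratinocytes, since alleles differ in sensitivity. Then transplant Cre-positive flox/flox or Cre-positive Stat3 wild-type marrow into irradiated, congenically marked, Cre-negative hosts. Wait eight to twelve weeks, confirm chimerism and repeat the imiquimod. A T cell effect should follow the donor, and transferring purified T cells excludes other marrow lineages. Incidentally, a strong deleted band in ear DNA need not mean germline deletion.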